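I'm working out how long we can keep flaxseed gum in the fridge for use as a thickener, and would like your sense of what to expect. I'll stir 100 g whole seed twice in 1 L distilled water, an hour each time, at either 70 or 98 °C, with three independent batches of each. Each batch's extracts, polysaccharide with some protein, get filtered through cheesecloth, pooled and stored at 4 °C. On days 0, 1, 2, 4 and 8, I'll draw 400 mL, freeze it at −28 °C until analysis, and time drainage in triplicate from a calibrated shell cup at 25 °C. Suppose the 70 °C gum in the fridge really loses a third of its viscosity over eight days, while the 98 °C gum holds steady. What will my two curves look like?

I'll follow the gum from the seed onward. Two litres of water go in, but swollen seeds and their clinging mucilage stay in the cheesecloth, holding perhaps 200 to 400 mL as a rough estimate. Five 400 mL draws need the full two litres, so the last would come up short. Draws of about 250 to 300 mL solve that, provided the cup can still be submerged. Stirring before each draw will also stop settled material from accumulating in the final sample.

In the fridge, surviving microbes or enzymes can cut the polysaccharide into shorter chains, a plausible source of the loss you describe. Freezing at −28 °C essentially stops that clock, but could the ice itself change the gum? It concentrates the polymer and protein between crystals, which may leave some aggregates after thawing. However, flax gum is a soluble, largely branched polysaccharide mixture without starch's strong tendency to retrograde, and one freeze should neither cut many chains nor rejoin those already cut. Every sample, including day 0, gets that one freeze. To erase the decline, it would have to take a third more viscosity from fresh gum than from aged gum. A modest, mostly shared shift seems much likelier, provided you thaw promptly and remix everything without refiltering.

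Finally, the cup turns viscosity into seconds. Its calibration has an offset, so drainage time may fall by less than a third, and I would convert to viscosity before plotting. Since the gum can thin under shear, that figure is an apparent viscosity.

I expect the 70 °C curve to fall to roughly two thirds of its starting value by day 8, and the 98 °C curve to stay about flat. Their starting heights may differ because temperature changes what is extracted, so plot each batch against its own day 0, and use the smaller draws so that you have a day 8 sample.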